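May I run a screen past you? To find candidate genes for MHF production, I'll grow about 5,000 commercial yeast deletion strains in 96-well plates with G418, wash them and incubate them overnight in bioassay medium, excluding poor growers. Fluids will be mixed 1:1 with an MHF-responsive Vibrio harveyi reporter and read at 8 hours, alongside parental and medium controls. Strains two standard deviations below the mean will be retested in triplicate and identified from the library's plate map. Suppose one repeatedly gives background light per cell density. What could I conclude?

Let's work backwards from the dark well. With 5,000 strains, a cutoff two standard deviations below the mean could flag roughly a hundred by chance, but repeatedly falling to background is far beyond that noise. We should also ask whether the fluid merely harms the reporter. Excluding poor growers and normalising to cell density make trivial growth effects unlikely, and spiking the fluid with MHF would expose an inhibitor. So we probably have a strain that releases very little active material.

Now we draw the arrow from that strain to a gene, and our only evidence is the plate map. Deletion collections contain misplaced or cross-contaminated strains and secondary mutations, and a deletion can also disturb a neighbouring gene. G418 cannot establish identity, because every deletion strain carries the same resistance marker. Retesting the same stock in triplicate reproduces any such error faithfully.

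How much could that matter? Most wells are correct, but we have selected a very rare phenotype from thousands. If only one or two genes are indispensable for MHF production, we expect only one or two correctly labelled dark strains. A single stray copy of one of those mutants, or one secondary mutation in the same gene, would then account for a large share of our hits. Even a low error rate across the library can therefore give us a convincing phenotype under the wrong name.

We can conclude that the strain in that well is defective in producing or releasing MHF-like activity, but the mapped gene remains an unverified candidate. We should streak to single colonies, confirm the deletion by barcode sequencing and junction PCR, remake it in the parent, and test rescue with the intact gene. If the fresh deletion is dark and rescue restores light, we can assign the requirement to that gene. If it is bright, we should sequence the library strain to find the real cause.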